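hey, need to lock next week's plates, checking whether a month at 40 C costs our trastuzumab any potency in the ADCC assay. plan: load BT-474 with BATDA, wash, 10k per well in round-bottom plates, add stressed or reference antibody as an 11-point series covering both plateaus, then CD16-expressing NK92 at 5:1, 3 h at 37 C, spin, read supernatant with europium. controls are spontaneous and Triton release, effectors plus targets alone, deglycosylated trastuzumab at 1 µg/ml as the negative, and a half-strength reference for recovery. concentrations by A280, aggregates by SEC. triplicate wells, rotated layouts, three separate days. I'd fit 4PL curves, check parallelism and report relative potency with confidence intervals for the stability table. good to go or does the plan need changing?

Your europium signal measures TDA ligand that has escaped from the BT-474 cells, whatever let it out, so I first think about leakage. Three hours is within the usual working window for this label, and the spontaneous and Triton wells will show whether enough range remains. NK92 cells can also kill without antibody, but effectors plus targets alone measures that floor.

Could trastuzumab release label without engaging CD16? Its direct effect on BT-474 is mainly growth inhibition over days, which should contribute little to membrane rupture in three hours. The deglycosylated antibody still binds HER2 but engages CD16 very poorly, so it shows what binding alone does. At 1 µg/ml, I would expect intact antibody to be near its upper plateau, making that a meaningful negative. Formulation components could in principle disturb europium chemistry, but they will be heavily diluted at these antibody concentrations.

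Then I wonder whether real damage could be concealed. Saturating antibody can hide a potency loss, but your full curves measure the horizontal shift, and the half-strength reference checks that a twofold loss is recovered. The confidence intervals will tell you how small a loss you can exclude. Aggregates might increase CD16 engagement and offset weaker HER2 binding, or inflate A280 through scattering. However, SEC will flag appreciable soluble aggregate, and the parallelism check may catch altered curve behavior. Dosing by measured concentration also accounts for evaporation or precipitation during storage.

A month at 40 C can cause deamidation and isomerization in trastuzumab's binding loops, and the abundant HER2 on BT-474 may cushion a modest affinity loss. An unchanged result would therefore not prove the molecule is chemically unchanged, but you are reporting potency in this ADCC assay, which is exactly what the design measures.

I am fairly confident you are good to go as planned. The risk of a misleading potency value looks low, and the controls you already have should expose the plausible failures, so I would lock the plates.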